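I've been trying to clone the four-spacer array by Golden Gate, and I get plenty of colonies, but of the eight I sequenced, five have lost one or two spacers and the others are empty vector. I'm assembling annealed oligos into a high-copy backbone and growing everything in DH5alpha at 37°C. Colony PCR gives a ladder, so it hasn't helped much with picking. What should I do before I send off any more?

Rebuild in a low-copy backbone, and check your overhangs first. Losing whole spacers usually means either misassembly or recombination between repeats, which happens even in DH5alpha.

Junctions at the same position in each repeat share an overhang, which lets spacers be skipped. Put them inside the spacers, making each unique, nonpalindromic and different from the others by at least two bases. Phosphorylate the oligos, anneal each pair separately, and use about a threefold molar excess over vector. Run 30 cycles of 37°C and 16°C for BsaI, then digest with fresh enzyme to remove empty vector. An RFP dropout backbone makes the remaining empties visible.

Transform NEB Stable or Stbl3, grow at 30°C, and keep the array's promoter off if you can. Include small colonies when picking, since deletions may grow faster.

The ladder is probably partly a PCR artifact, because incomplete products prime on other repeats. Screen a dozen minipreps by cutting out the insert and running it on 2% agarose, using about a microgram of DNA so the band shows. Each lost unit removes roughly 60 to 70 bases, and your sequenced deletion clones make handy size standards. Send only those with a single full-length insert.

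If none passes, clone two spacers at a time or order the array as a sequence-verified plasmid.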